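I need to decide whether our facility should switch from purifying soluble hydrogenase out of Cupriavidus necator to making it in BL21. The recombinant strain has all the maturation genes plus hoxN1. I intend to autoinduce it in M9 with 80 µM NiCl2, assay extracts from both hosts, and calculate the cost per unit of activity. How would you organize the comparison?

People usually supply plenty of nickel and cost that one recipe, but this would make BL21 look needlessly expensive. With HoxN1 in M9 autoinduction, 25–100 µM substantially depresses this enzyme's activity, while 1 µM is enough. The IPTG-induced regulatory hydrogenase does benefit from up to 100 µM, and such differences between labs remain unexplained, so check locally.

First grow BL21 in triplicate at 0, 1, 25, 100 and 500 µM, recording specific activity and final density. Then base your costing on the smallest dose that achieves full activity with acceptable growth.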